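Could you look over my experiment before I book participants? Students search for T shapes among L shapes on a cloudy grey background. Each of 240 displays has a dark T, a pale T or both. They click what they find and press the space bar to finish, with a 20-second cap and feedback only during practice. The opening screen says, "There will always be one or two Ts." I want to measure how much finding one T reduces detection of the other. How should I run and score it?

Change that opening screen first. "Always" tells students to persevere until they have one T, after which stopping feels acceptable. Expect better detection of lone pale Ts with little change in finding both. Because lone targets supply the baseline, this could double or triple your measured effect, though that size rests on little evidence. Brief practice feedback will not undo it.

Use "Displays contain at most two Ts, and some have none." Add a few empty displays, accept the space bar without a click, and remove any guarantee from the spoken briefing.

Next, derive two single-target displays from each pair by turning either T into an L, and scatter the versions across blocks. Score each student as P(dark found alone) × P(pale found alone) − P(both found).

Before booking everyone, pilot it and compare total trial durations for lone-target hits and misses, entering timeouts as 20 seconds. Misses bunched at the cap, or frequent clicks on Ls, suggest that students still feel obliged to find something. Publish your exact wording alongside separate single-target and dual-target accuracies.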